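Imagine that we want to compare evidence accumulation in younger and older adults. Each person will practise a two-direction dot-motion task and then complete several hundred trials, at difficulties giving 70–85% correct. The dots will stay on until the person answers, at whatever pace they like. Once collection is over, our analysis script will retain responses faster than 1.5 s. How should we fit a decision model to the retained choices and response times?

Fit the usual fixed-bound model, and treat 1.5 s as a simple truncation.

Recall when that treatment can fail. If adults practise under a real deadline of about this length, their estimated accuracy can drop to around chance at the limit while they miss very little. Perhaps they ask for less evidence as time goes on, or perhaps they guess near the end. Laboratories disagree on the result, so with a real deadline you would inspect your own omissions and late accuracy.

Now ask where our 1.5 s lives. It exists only in a script that runs after everyone has gone home. Nobody can adapt to it, and a decision made at 1.49 s is exactly what it would have been without the cutoff.

So we proceed in the ordinary way. First, count the excluded trials for each person and difficulty. Report those fractions, because the two age groups may lose different shares of their data.

Second, specify the model with drift, bound, non-decision time and variability in drift across trials.

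Third, account for the selection. If f(c, t) is the predicted density of choice c at time t, and F(1.5) is the probability of either response by 1.5 s, each retained trial contributes f(c, t)/F(1.5) to the likelihood. Without that denominator, the model would mistake the removed tail for fast performance.

Fourth, maximize the summed log likelihood for each participant. Simulate from the fit, apply the same cutoff, and compare accuracy and response time distributions with the retained data, as you would for any model. There is no reason to force the accuracy curve through 50% at the cutoff.

If those routine checks are satisfactory, compare the age groups using the truncated fixed-bound fits.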